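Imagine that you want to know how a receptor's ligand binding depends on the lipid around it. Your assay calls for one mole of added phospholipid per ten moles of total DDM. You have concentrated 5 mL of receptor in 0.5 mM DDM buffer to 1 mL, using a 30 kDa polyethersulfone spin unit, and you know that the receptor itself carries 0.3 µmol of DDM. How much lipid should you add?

Your lipid dose is only as good as your detergent estimate. You might reason that a 70 kDa micelle cannot cross this membrane and multiply by five. But those masses do not tell you what stays. Your unit retains dilute DDM only partly. The 50 kDa version lets nearly all of it through, while 50 kDa regenerated cellulose again holds a good deal back.

So choose a factor, cf, for your device and starting concentration, and write final = initial × [1 + cf × (n − 1)], with n as the fold concentration. Here cf is roughly 0.6, giving 1.7 mM, or 1.7 µmol in your millilitre. Add the bound 0.3 µmol, divide by ten, and you need 0.20 µmol of lipid. With the 50 kDa polyethersulfone unit, cf is about zero and you would need just 0.08 µmol.

These factors are not firmly established. Spin plain buffer the same way, assay the feed, retentate and filtrate, and see that they balance. If your sample is rich in protein or lipid, assay it directly.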